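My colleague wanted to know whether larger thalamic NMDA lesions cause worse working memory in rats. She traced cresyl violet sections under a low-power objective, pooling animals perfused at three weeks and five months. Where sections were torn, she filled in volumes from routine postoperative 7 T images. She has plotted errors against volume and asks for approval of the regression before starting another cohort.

Low-power cresyl violet tracing is customary, but it misses roughly half the damage, and more in long survivors, distorting her slope. Early T2 brightness errs the other way, by a variable factor averaging five. She should stain spare sections for NeuN, multiply summed neuron-free area by section spacing, and refit using only those volumes. Next time, scans should serve to identify failures at one hour, when brightness is clear and maximal after effective NMDA but negligible after vehicle. Experience elsewhere is mixed, so she should confirm both patterns in her own animals.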